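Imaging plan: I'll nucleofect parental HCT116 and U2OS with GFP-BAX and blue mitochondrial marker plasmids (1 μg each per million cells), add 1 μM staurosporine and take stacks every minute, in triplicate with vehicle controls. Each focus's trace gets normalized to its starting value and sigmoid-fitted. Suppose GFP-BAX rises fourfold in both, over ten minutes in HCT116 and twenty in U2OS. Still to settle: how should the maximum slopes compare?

Let's draw both curves going from 1 to 4. Each gains three baseline units, so the average slopes are 0.3 per minute in HCT116 and 0.15 in U2OS. For sigmoids of the same shape, maximum slope scales with amplitude divided by rise time, and one stack a minute samples both rises adequately.

We should consider the unlabelled BAX and BAK in these parental lines, which could seed foci or compete for places in them. If tagged and native BAX mix in a steady proportion, that proportion largely cancels on normalization. To distort the ratio substantially, it would have to change during the rise, and differently in each line, which we have little reason to expect. Any real speeding or slowing by native proteins is already contained in the ten and twenty minutes. It limits our explanation of the difference, but leaves the comparison intact.

We therefore expect the maximum normalized slope to be about twice as high in HCT116. If those times span 10 to 90% of a logistic rise, we get roughly 0.33 versus 0.16 baseline units per minute. We should report these as relative GFP-BAX recruitment rates, since different starting intensities prevent us from reading them as molecules per minute.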